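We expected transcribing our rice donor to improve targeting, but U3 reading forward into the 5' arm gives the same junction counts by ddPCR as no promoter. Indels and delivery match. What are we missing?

My best bet is placement. A promoter reading forward into the 5' arm can do nothing where one outside the 3' arm, reading back through the donor, helps. Build that version and compare it with your two donors in three independent experiments, with guide sites flanking each whole module. The better end may vary by locus. U6 is the safer choice for this design, so use it at both ends if you can.

Don't abandon Pol III yet. It can stop at runs of four or five Ts on the non-template strand, common in rice introns and UTRs, but the benefit may come from opening the donor duplex, which needn't require a full-length transcript. That mechanism is unproven, and crediting any gain to transcription takes an inactive-promoter control.

Include a donor-only, no-nuclease ddPCR control, because equal counts could both be background.

If neither end helps, run RT-qPCR at the start, middle and end of the donor, using DNase-treated RNA, no-RT controls and the promoterless construct. Use donor-specific amplicons, since the native gene may also transcribe the arms.

- If there is no transcript, sequence the promoter cassette and check its start site.
- If signal drops after a T run, try a Pol II promoter such as maize ubiquitin, with a terminator. For an RNA template, add flanking ribozymes to remove the cap and tail and favour nuclear retention.
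- If the RNA is full length, transcription may simply add little at this locus.

After that, I'd move to a wheat dwarf virus replicon to raise donor copy number, or to prime editing for an insert of a few dozen bases.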